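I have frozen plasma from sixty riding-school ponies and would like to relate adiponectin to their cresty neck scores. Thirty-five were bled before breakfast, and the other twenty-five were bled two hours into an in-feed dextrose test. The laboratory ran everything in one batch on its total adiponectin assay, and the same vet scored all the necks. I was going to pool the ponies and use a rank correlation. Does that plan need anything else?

Your plan is reasonable. Mixing resting and post-dextrose samples causes trouble when the measurement is high molecular weight adiponectin, or its ratio to the total, because that fraction climbs during the test. Your laboratory measured total adiponectin, which changes little over those two hours, so both sets of ponies can go into one analysis.

Plot concentration against neck score for all sixty and calculate Spearman's correlation, allowing for tied scores. Report it with a confidence interval, and describe the sampling times in your methods. There is no need to bleed anyone again.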